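Whenever unlike components feed one readout, something large in one of them can almost disappear. Tiny balls of cartilage thawed straight into protein-poor medium can lose their outer cells, probably through an osmotic shock. Overall survival still looks good because most cells lie inside, yet the dead surfaces leave seams when the balls fuse.

A visual neuron similarly adds up many overlapping inputs. Mapping it with flickering bars blurs their individual sizes and shapes, which simulations show can account for sensitivity to motion direction. In both cases, the parts must be measured separately to find what matters.

**Exercise**

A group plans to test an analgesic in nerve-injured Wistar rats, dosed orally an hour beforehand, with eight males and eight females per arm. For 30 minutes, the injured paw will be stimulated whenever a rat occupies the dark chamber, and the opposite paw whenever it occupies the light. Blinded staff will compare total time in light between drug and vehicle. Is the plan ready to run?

**Solution**

The endpoint merges two sexes and every stage of the session, so a change limited to one portion will be diminished by the rest. Total time corresponds to the neuron's summed signal, hiding differently shaped time courses. A sex that develops no avoidance corresponds to the cartilage interior, adding weight but no change. It would halve the estimated drug effect and could get a useful analgesic rejected.

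In nerve-injured mice, females can fail this test while males pass, without their totals giving it away. The evidence is limited and the reason unknown. Whether either sex fails in these rats remains to be checked.

The plan therefore needs an added requirement: vehicle animals of each sex must shift toward the light before drug effects are interpreted. Ideally, pilot this with sham and unstimulated controls. Record percent time in light in five-minute bins, plot every rat, and calculate last bin minus first. A working assay should give a positive mean shift, with a convincing confidence interval and most individuals rising. Specify in advance that treatments will be compared on this shift, that sexes will be pooled only if both pass and behave similarly, and that a failing sex will be shown and reported as inconclusive.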